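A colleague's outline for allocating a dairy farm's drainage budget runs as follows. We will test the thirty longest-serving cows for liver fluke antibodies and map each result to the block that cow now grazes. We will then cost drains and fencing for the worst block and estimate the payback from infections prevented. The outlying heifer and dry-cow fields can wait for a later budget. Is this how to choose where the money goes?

The payback depends on draining land where transmission occurs, and this map cannot identify it. Long-serving cows can be positive on low-risk pasture, probably because untreated flukes persist from heifer grazing. Adding antibody levels or faecal results won't date those infections.

Assemble each age group's field and treatment history first. Before turnout, identify untreated, seronegative heifers and cows, covering the dry-cow fields too, and retest about four weeks after housing. Account for fresh forage and movements between blocks, then cost the works where animals seroconvert. If only heifers do, try their fields first.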